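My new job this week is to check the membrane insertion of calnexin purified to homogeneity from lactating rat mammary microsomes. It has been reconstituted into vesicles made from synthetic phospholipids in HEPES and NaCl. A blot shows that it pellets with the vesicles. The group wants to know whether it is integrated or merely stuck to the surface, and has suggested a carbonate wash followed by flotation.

The mammary source makes me pause, because carbonate can mislead with organelles packed with casein. There it leaves some luminal protein behind, which can float and pass for bound protein, and I would use saponin in a neutral buffer that dissociates casein micelles.

These vesicles, however, were assembled from pure protein, synthetic lipid and buffer. They have no casein contents to disperse, so the suggested test is the right one.

I will incubate them in 0.1 M sodium carbonate on ice for 30 minutes, adjust the sample to high sucrose density, overlay it with lighter sucrose and centrifuge to float the vesicles. Then I will blot every fraction for calnexin. An untreated aliquot will show how much floats before extraction, and a sample without lipid will show where free or aggregated protein ends up.

If calnexin still floats with the lipid after carbonate, I will report that it behaves as an integrated protein. Whatever stays in the loading zone I will count as unincorporated or loosely adsorbed. I see no reason to change the group's plan.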